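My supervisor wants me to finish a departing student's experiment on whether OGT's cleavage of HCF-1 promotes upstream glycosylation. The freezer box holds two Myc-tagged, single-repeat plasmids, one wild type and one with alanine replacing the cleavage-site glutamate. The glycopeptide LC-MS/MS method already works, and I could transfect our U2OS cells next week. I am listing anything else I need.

I must first build a docking mutant, changing repeat threonines 17, 19, 21 and 22 to alanine while keeping glutamate 10, and then a repeat deletion for confirmation. The inherited mutant binds cofactor-loaded OGT more tightly and probably traps it, so reduced glycosylation would falsely implicate cleavage. My new constructs prevent cutting while letting the upstream region recruit OGT itself. If their glycoform fractions match wild-type precursor and product, cleavage matters little. If both shift, lost recruitment also remains possible. The artifact's size is uncertain, so I need replicates.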